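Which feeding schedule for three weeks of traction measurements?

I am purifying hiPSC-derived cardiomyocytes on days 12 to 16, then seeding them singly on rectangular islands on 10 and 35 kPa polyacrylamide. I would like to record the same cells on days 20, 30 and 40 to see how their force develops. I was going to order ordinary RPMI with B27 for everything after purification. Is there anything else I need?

Keep them in lactate purification medium through replating and until day 40, with no glucose recovery. Feed every two days with glucose-free RPMI 1640 containing glutamine, B27 with insulin and 4 mM sodium DL-lactate.

Ordinary RPMI restores glucose, which gives bigger, stronger cells on day 20, but they then weaken and die sooner, especially on stiff gels. Lactate-fed cells tend to hold their force, though you should still expect to lose about two thirds even on soft gels.

Evidence is limited and results vary between labs, so pilot both media through day 40 at both stiffnesses.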